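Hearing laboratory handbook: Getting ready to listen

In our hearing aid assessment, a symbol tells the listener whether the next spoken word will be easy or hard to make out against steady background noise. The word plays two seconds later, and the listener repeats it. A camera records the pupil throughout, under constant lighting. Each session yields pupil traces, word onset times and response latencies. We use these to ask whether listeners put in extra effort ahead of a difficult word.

1. Clean out blinks and align traces to word onset, because preparation appears to be timed to that moment.
2. Make dilation rate the main outcome. The pupil trails behind last-moment effort, so average size relative to a pre-symbol baseline can miss the difference entirely.
3. Set the start where the trace pooled over conditions begins its last climb, around −700 ms. Pooling keeps the hoped-for difference from guiding your choice.
4. Finish at +300 ms, because cognitive responses to the word need about 400 ms to show. Use +200 ms if a display change at onset could provoke a light reflex.
5. Fit a least-squares line of size against seconds to each listener's easy and hard averages, and compare the gradients. A steeper climb suggests greater preparation. Skip baseline subtraction, which cannot alter a gradient.
6. Check that the climb is roughly straight and that moving the limits modestly preserves the effect's direction. These limits come from a small evidence base in visual work and may need adjusting for speech.
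7. Report size as well, since simple tasks can show size differences before the target.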